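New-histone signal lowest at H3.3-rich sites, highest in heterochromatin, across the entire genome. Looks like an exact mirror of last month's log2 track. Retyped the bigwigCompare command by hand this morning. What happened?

You almost certainly swapped -b1 and -b2. bigwigCompare calculates log2(b1/b2), so reversing the files flips the sign everywhere.

Check your shell history, then rerun with the new-histone file as -b1, input as -b2 and --operation log2, keeping last month's bin size and pseudocount. If you use --scaleFactors, make sure their order matches the files. Multiplying today's values by minus one should give the same track if the order was the only mistake.

If the command was right, open both source bigWigs at an active promoter to see whether the filenames or sample labels were swapped upstream. Regenerate anything made from the inverted track, and save the working command in a script.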